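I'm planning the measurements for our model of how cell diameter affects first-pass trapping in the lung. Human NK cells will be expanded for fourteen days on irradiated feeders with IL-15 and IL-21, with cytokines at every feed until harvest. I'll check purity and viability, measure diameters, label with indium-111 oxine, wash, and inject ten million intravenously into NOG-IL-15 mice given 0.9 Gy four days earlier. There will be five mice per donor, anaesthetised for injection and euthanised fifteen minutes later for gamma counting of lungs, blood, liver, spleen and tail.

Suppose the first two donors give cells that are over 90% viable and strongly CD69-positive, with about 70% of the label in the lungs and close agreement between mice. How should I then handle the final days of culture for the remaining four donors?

Strong CD69 staining is what I would expect after fourteen days with feeders and continuous cytokines, and 70% in the lungs at fifteen minutes is plausible for enlarged NK cells meeting mouse capillaries. Neither suggests that the culture has gone wrong.

The counter does follow indium wherever it sits, so it matters what else could be in the syringe. Irradiated feeders should be largely gone by day fourteen, and your purity check covers them. Dead cells could lodge in the lung, but at under 10% they are unlikely to explain that much signal. Washing removes most free indium, and what remains should mainly bind transferrin and circulate. Poor injections will show in the tail counts, and the agreement between mice argues against them.

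What those checks leave open is whether the cells you size represent the cells you inject. Labelling and spinning can lose fragile cells or create small clumps, which would trap as larger objects. All five mice would receive the same suspension, so their agreement would not expose this. Larger cells may also carry more indium, so 70% of the label need not be exactly 70% of the cells.

It is tempting to withdraw cytokines for the last few days, since activation can increase adhesion and alter stiffness. But resting would probably change those properties along with diameter, so a fall in trapping would not isolate size. It could also kill the most cytokine dependent cells, leaving a different subset that you might mistake for the same cells grown smaller. And with two donors handled one way and four another, you could not separate the culture change from donor differences. Keeping activation similar gives you the cleaner comparison, with the model applying to activated, expanded NK cells.

I am fairly confident that you should culture the remaining four exactly as you did the first two, with cytokines at every feed until harvest. My one addition would be to size an aliquot of the final labelled suspension as well, noting any clumps, so that the model uses what actually enters the vein.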